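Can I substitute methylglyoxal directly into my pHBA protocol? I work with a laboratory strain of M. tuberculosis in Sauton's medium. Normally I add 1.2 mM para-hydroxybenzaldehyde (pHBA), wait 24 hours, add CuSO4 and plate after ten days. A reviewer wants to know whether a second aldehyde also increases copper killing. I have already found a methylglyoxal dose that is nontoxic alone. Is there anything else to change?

Yes, add freshly diluted methylglyoxal at the same time as the copper. With your 24-hour wait, expect more survivors than with copper alone, which would hide its ability to sensitize. Keep pretreating with pHBA, since that compound appears protective when added simultaneously.

Neither protective effect has been well quantified, so check by running methylglyoxal both ways, with several copper doses and time-matched controls. Calculate log10(combination / aldehyde only) − log10(copper only / untreated). Values below zero indicate sensitization, and those above indicate protection. Repeat independently, and give the reviewer each result with its schedule.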